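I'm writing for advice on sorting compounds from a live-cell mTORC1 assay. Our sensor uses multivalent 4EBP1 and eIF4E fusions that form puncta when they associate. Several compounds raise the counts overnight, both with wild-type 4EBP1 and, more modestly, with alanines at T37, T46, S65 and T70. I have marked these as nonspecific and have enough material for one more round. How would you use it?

Put those compounds back on your candidate list. A real mTORC1 inhibitor can give exactly that pattern, because the four-site mutant remains responsive, probably through other regulated residues. It cannot serve as a counter-screen or as the maximum signal.

Before spending more compound, make a constitutive control by converting all of 4EBP1's serines and threonines to alanine. An alanine replacement of RAIP, residues 13–16, is a less thoroughly examined option. Also make the nonbinding Y54A/L59A mutant to expose aggregation.

Labs have not all seen the same behavior, so check these alongside your two current sensors, using vehicle versus 50 nM Torin1 for around 12 hours. Among cells of similar brightness, count the fraction with more than ten puncta. Trust the constitutive control only when both fractions are equally high.

Then use your remaining material on the wild-type sensor and the new controls, reserving some for endogenous phospho-S6K and phospho-4EBP1 blots. Let the blots decide which compounds inhibit mTORC1, because puncta reflect phosphatase activity too.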